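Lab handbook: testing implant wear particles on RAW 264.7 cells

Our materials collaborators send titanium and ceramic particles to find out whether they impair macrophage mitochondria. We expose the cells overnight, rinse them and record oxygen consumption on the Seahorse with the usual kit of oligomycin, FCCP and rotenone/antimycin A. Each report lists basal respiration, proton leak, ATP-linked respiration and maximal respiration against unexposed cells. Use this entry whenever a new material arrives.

1. Pilot each material with and without FCCP. Macrophages carrying many mycobacteria can show a surge in oxygen use once rotenone/antimycin A follows FCCP. Treating that surge as background understates basal respiration and leak, which here could make a harmless material look toxic. The evidence is modest and does not extend to particles, so test before correcting.

2. Assign at least twelve wells to every condition, controls included. After baseline, give half the full kit and half oligomycin, vehicle and rotenone/antimycin A. Keep the plate and timing the same so that FCCP is the only difference.

3. Normalize and read the traces yourself, because automated summaries can hide the problem. The halves should coincide until the second injection. If they coincide at the end as well, use the kit's calculation. If the FCCP half ends higher, continue below and keep both halves in later runs, even when all reported values are positive.

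4. Find each vehicle well's lowest rate after rotenone/antimycin A, and average these within the condition. This is the non-mitochondrial rate, NM. Never borrow it from unexposed cells, since exposure itself may change it.

5. Subtract NM from the last baseline reading for basal respiration, and from the lowest oligomycin reading for leak. Leak is part of basal respiration, so verify that it is neither negative nor the larger of the two.

6. Report ATP-linked respiration as the drop from last baseline to the oligomycin minimum. No background enters this difference.

7. Give maximal respiration twice, as the FCCP peak minus that well's final minimum and as the peak minus NM. The true background at the peak is unknown, so flag any verdict that depends on the choice. Spare capacity, the peak minus baseline, may also contain non-mitochondrial consumption.

8. Rerun older plates with FCCP-free wells if their final readings exceeded baseline. Their subtraction is invalid, and deleting or zeroing negative results only conceals the bias.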